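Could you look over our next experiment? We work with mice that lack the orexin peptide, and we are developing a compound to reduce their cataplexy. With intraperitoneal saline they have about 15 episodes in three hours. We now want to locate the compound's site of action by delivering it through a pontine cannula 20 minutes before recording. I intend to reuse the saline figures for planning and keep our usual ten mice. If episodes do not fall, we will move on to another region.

Your control figures come from intraperitoneal injections, which spare arrests. Pontine cannulation with a fresh vehicle infusion can remove about 95%, leaving you less than one per session. Ten mice could then show a big increase but hardly any suppression, so you might wrongly dismiss the pons. The evidence is sparse and concerns receptor knockouts, so check your line before surgery, after healing and after vehicle. Size the experiment from that last count. If it is near zero, try raising it before testing the compound, perhaps by remote infusion, which remains untested.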